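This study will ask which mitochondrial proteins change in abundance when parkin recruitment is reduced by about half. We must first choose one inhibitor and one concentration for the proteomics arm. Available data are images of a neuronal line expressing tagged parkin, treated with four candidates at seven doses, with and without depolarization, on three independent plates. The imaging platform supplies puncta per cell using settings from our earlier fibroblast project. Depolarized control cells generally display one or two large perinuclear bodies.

**Rationale.** Compound and dose selection will rest on punctum intensity and area. A large body remains one object as it loses parkin, so counts may fall only when inhibition is nearly complete. Selecting on counts could discard a useful partial inhibitor or send an excessive dose into proteomics, even with well-separated controls.

**Image review.** With compound wells hidden, we will confirm the control morphology, adjust size limits to retain the largest bodies, and lock the primary outcomes.

**Outcomes.** Total area will be the sum of punctum areas in a cell. Relative intensity will be mean punctum fluorescence over mean fluorescence in that cell's remaining cytoplasm. Cells lacking puncta will enter the area analysis as zeros, be omitted from the ratio, and have their frequency reported. Counts will be secondary.

**Assay checks.** For each outcome, separation of depolarized and resting controls will be (median₁ − median₂)/√(MAD₁² + MAD₂²), taking MAD as 1.4826 times the median absolute deviation across wells. Since evidence for these readouts is sparse, we will check that submaximal depolarization gives intermediate values. A time course will establish how quickly this line responds and whether inhibition persists until the planned harvest.

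**Selection.** We will plot all outcomes against dose for each plate, with and without depolarization. Candidates must lower both area and relative intensity consistently across plates. The working dose will bring area about halfway from the depolarized to the resting control, with a clear accompanying fall in intensity. This is an operational target, because neither measure alone is strictly proportional to recruited parkin. Unchanged counts will not disqualify a candidate.

**Exclusions.** We will reject doses that reduce cell number or visibly alter clustering in the mitochondrial channel. Either could change area for other reasons and confound the protein measurements. Among the remaining candidates, the one with the most reproducible partial response will advance.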